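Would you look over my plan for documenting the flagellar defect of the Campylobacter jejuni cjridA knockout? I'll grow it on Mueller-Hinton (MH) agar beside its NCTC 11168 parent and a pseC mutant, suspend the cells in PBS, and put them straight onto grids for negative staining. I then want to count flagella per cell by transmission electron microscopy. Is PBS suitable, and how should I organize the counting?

PBS is suitable here. The concern about it belongs to autoagglutination assays, where flagellar function is inferred from how much a suspension settles. This knockout reproducibly settles less than its parent at 24 hours in MH broth with 0.002% Tween-20, and there are anecdotal indications that PBS masks the difference. You will be counting flagella directly, so nothing in your result depends on settling. You need no detergent, standing period or comparison of suspension media.

1. Grow all three strains on the same batch of MH agar, for the same time and under the same microaerobic conditions.
2. Lift the cells gently into PBS at similar densities. Avoid vortexing and forceful pipetting, which can shear flagella.
3. Apply each suspension promptly to a glow-discharged, carbon-coated grid and let the cells adsorb for a minute or two. If your facility requires fixation for this organism, fix every strain identically.
4. Blot, rinse briefly with water, and apply your facility's usual negative stain. The rinse matters with uranyl stains, which precipitate with phosphate.
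5. Code the grids so that the person scoring them doesn't know the strain. Choose fields by a fixed pattern across several grid squares.
6. Score only cells with both poles clearly visible, recording zero, one or two flagella. Note short filaments separately, using a rule chosen beforehand. About a hundred cells per strain per culture is a reasonable target.
7. Repeat with at least three independently grown cultures, and compare the proportions using the culture as the unit of replication.

The parent should show polar flagella and the pseC mutant should lack filaments. If the parent is mostly bare and loose filaments litter the grid, prepare it again more gently. Otherwise, go ahead with PBS and report the counts as your measure of the defect.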